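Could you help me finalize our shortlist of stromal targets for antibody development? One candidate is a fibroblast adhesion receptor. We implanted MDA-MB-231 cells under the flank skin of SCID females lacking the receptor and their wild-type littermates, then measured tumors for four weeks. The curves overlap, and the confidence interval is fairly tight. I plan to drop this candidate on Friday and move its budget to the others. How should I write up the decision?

Dropping it now would treat a flank result as a verdict on the receptor everywhere. A stromal gene's effect can be detectable only in the mammary fat pad, just as strain effects can be detectable only subcutaneously. The evidence is limited, so test your receptor directly. Randomize age-matched females of each genotype to flank or fourth fat pad, matching cell preparation and dose. Test the genotype-by-site interaction on log volume, and rank the target using each site's ratio and confidence interval. On Friday, write, "No effect was detected in the flank, and the fat pad remains untested."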